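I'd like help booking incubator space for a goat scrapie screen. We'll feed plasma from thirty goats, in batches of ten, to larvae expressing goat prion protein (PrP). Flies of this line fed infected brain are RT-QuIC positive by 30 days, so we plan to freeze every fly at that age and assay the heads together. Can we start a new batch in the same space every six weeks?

The timetable depends on an endpoint chosen with a different kind of sample. When the input changes, that endpoint may stop reporting infection, and a destructive harvest removes the chance to observe anything else.

In flies carrying deer PrP, infected blood speeds climbing loss and death without the seeding that brain produces, possibly owing to scarcer or differently propagating prions. Sheep plasma looks similar. For goats this is only a suspicion, but you risk clearing infected animals and freezing the flies that could have identified them.

Book a full-lifespan pilot first. Use plasma from several confirmed infected and uninfected goats, matched for anticoagulant and storage, in PrP flies and non-PrP flies with the same driver. Keep three vials of 15 females per combination for repeated climbing tests, count deaths three times weekly, and rear extras for RT-QuIC. If the pattern holds, infected plasma should accelerate decline only in PrP flies, despite negative heads. Then call samples by that phenotype, and space your batches by the follow-up needed to separate the climbing slopes.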